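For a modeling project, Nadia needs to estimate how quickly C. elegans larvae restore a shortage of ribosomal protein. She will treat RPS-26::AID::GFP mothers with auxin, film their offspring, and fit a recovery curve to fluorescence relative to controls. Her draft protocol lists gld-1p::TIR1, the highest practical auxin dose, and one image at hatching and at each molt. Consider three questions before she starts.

Replace the driver with sun-1p::TIR1 first.

1. Why won't a high dose suffice? With gld-1p, hatchlings can retain normal levels despite 1 mM auxin, leaving no recovery to fit.
2. How should she create the shortage? She should give sun-1p mothers 250 µM for 24 hours from L4, targeting germline and early embryo. Evidence is limited, so she must verify roughly a tenth less fluorescence per area at hatching.
3. When should she image? She needs frames every 10 minutes from hatching, because the deficit and accompanying slow growth largely vanish during L1.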